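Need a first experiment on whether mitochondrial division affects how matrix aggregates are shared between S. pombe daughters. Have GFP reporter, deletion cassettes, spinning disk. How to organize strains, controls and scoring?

Compare wild type with dnm1Δ by time-lapse, measuring how aggregate signal splits between sisters relative to mitochondrial mass. That correction matters because dnm1Δ can partition the mitochondria themselves unevenly.

- Build one parent with the integrated reporter and a red matrix marker, then delete dnm1 in it. Keep two or three PCR-verified isolates.
- Include soluble matrix GFP in both backgrounds as the baseline for sharing, plus untagged cells for autofluorescence. Add a dnm1 rescue if you see an effect.
- Pilot reporter induction or a mild heat pulse to get a few mitochondrial foci per cell. If you use an nmt promoter, allow about 16 to 20 hours without thiamine.
- Image log-phase cells on EMM agarose pads at 30°C, taking full-depth stacks at 0.5 µm steps every five minutes for three to four hours. Keep the laser low, since light stress can fragment mitochondria.
- Score about 50 divisions per strain on each of three days, with coded filenames. At septation, record each sister's share of aggregate intensity and red signal, then compare the absolute gap between those shares, treating days as replicates.
- Note whether foci sit in nets or tubules. In budding yeast, dnm1Δ nets can concentrate aggregates and mask the effect of losing fission, even after correcting for mass. That may not hold in pombe, but if foci collect in nets, delete fzo1 in your dnm1Δ strain and check that it is healthy and tubular before comparing. It will also lack fusion.

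Compare cells with similar numbers of foci, because a single large aggregate has to segregate unequally. If movies bleach too quickly, snapshots of septated cells give you the same endpoint.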